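A measurement that tops out early says little about what is lost above that point. That seems to be the thread in today's reading.

Hybrid male fruit flies can carry a chromosome segment that alters their mate preference and still never court the donor species' females. Probably several deterrents overlap, so overcoming one changes nothing. The altered preference emerges with hybrid females, a less forbidding target.

Bacterial sensor kinases, which relay signals to genes, show the pattern for a known reason. A feeble mutant enzyme still supplies enough activity for the entire gene response. Repeating the measurement merely confirms that it looks normal.

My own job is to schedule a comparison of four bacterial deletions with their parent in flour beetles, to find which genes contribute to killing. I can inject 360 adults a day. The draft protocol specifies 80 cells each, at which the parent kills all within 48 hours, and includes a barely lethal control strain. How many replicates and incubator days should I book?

Before counting replicates, I should ask whether the outcome can move, since repetition won't recover a difference that a ceiling has erased. Total mortality is like total rejection or the full gene response. A mildly defective strain might kill on schedule, leaving me with reproducible false negatives. A kinase can be purified and assayed directly, but virulence can't, so I'll borrow the courtship solution and soften the test.

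In flies, even 30 cells can mask attenuation, however clearly a severe control stands out. For beetles I can only suspect this, so the first booking is a threefold dilution series of the parent, seeking 90–95% mortality. No gene gets dismissed until tested there. Six strains at that dose and triple it, with 60 beetles per group, make two injection days, one per dose. I'll book three independent repeats, plate every inoculum, and allow at least four days of observation, extending that if the pilot shows later deaths.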